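Dear colleague,

Gains and losses entered in one account can look like no activity at all. Enzymologists face this with fluorescent ATP: an enzyme's rearrangement brightens the label, while letting go of the product dims it. A real rearrangement can go unseen, probably because the two coincide. Any readout that nets opposing changes is vulnerable.

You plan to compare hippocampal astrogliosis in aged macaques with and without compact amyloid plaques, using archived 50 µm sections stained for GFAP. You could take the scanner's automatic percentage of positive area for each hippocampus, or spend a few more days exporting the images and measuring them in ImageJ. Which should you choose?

That percentage is also a net figure, in which neighbouring territories can offset one another. Clusters at plaques would be your brightening, and any GFAP loss between them your dimming, so reactive tissue could pass for quiet. In plaque-bearing mice, overall coverage can fall below wildtype despite evident focal astrogliosis. The mouse literature is divided, and for macaques I can only suspect it.

Export the images and find out. Measure total coverage at a fixed threshold, then size-filter the identical mask for clustered coverage. Begin with the mouse cutoff, 1400 µm², and adjust it until most isolated macaque astrocytes disappear while clusters remain. Fix it before comparing groups, and report both measures by subregion, since their directions may differ.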